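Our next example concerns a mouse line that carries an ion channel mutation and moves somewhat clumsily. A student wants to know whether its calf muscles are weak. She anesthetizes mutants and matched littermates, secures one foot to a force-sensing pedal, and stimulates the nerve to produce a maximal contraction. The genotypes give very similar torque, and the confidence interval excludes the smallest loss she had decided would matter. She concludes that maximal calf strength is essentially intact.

Should we accept that? Whenever a neurological mutant looks normal on a strength test, ask whether it could have earned its score some other way. On an inverted cage lid, it can. A weak mouse may keep still, catch the bars with its hind feet and tail, and remain there as long as a healthy one. That is why a null result on the lid sends us to the video and to a thin rod, where the animal must raise its body and move.

But this student's mice were anesthetized. They could not choose a posture or recruit another limb, and the pedal registered the torque produced by stimulation. There was no stopwatch cutoff for everyone to reach, either. Her confidence interval therefore describes the very quantity she asked about, and we can read it in the normal way.

She should report the torque difference with its interval and conclude that a meaningful loss of maximal calf strength is unlikely. Why the mice are clumsy is a separate question.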